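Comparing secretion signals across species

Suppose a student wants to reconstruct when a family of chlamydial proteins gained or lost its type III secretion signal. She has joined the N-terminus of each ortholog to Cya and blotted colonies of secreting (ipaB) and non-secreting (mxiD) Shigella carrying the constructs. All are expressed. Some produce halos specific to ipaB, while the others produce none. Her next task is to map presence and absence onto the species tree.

Every inferred loss depends on a trustworthy negative, which colony blots cannot supply. Among likely substrates, plates may overlook roughly a third of detectable signals, although the proportion in any new collection must be checked. Each ortholog without a halo must therefore be examined in liquid culture before the tree is annotated.

Exponential cultures of both hosts are centrifuged, and pellets are immunoblotted for Cya beside supernatants concentrated about 25 times as much. In every case, cAMP receptor protein must remain cellular and ipaB must export IpaD.

Export is then weighed against expression:

Secreted fraction = (S/c)/(S/c + P)

Here S and P are unsaturated supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. Known positive and negative fusions provide the scale, since no threshold is established.

Substantial export restricted to ipaB counts as presence, whereas a trace from a highly expressed fusion does not. Control failures and mxiD release are coded as unknown. Before inferring any loss, verify the start codon and remember that fusions can present real signals poorly.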